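Dear colleague,

Anyone finding normal macrophage numbers in a mutant mouse's inflamed abdomen would assume that the cells migrate normally. They may actually move poorly, with slower entry possibly offsetting slower exit. Provoking departure over a few hours can expose the defect. A headcount, in any field, leaves the flows in each direction unknown.

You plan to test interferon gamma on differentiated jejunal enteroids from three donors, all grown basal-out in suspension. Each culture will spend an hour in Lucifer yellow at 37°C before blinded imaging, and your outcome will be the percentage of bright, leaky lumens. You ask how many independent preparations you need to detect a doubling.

Your lumen is the abdominal cavity, your dye molecules are the cells, and your image is the headcount. The difference is that your effect could be reversed as well as hidden. Such enteroids can take Lucifer yellow into the lumen, probably through apical BCRP, and keep it there precisely because their junctions are sound. Most controls might then score as leaky, leaving no room for a doubling. More replicates would only make the wrong answer more precise.

Results elsewhere are mixed, so check each donor for accumulation before calculating anything. Where it occurs, load with 100 µM dye at 37°C for about 30 minutes, and follow some 40 enteroids for 90 minutes in calcium-containing medium. Express retention as the final lumen-to-bath ratio over the initial one. Then provoke departure: EDTA in excess of divalent cations should sharply dim intact lumens within 30 minutes. Tally those that never load separately, and base your sample size on how much retention varies between independent pilot preparations.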